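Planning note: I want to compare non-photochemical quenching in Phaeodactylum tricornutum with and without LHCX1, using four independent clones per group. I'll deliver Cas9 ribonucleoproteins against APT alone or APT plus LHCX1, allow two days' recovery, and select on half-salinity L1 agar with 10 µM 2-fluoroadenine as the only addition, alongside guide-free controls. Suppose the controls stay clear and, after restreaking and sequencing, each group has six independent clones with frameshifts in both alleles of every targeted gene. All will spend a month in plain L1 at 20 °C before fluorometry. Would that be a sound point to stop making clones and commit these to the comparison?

I need to decide whether anything could still make these clones misrepresent the effect of LHCX1. Selection escape is the first possibility, but clear guide-free plates and sequenced APT frameshifts dispose of it. Resistance alone wouldn't prove that LHCX1 was edited too, but I will have sequenced that directly. Primary colonies can be mosaic, and a large deletion can hide an allele from PCR, but restreaking and accounting for both alleles address those problems.

Could losing APT distort the physiology? It removes adenine salvage, while de novo purine synthesis remains, so the cells shouldn't need a supplement. Their growth on plates without added adenine would already show that. Both groups also share the knockout, delivery and selection, so APT loss could only mislead me through a specific interaction with LHCX1, which I have no reason to expect. A month in plain L1 allows many divisions, ample to dilute residual fluoroadenine and recover from half salinity.

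The most plausible route to a wrong answer is that the clones differ for some reason other than LHCX1, through off-target cuts or changes acquired in culture. Ribonucleoproteins act only briefly, however, and a sporadic change is unlikely to track genotype across four independent clones. Repeated cutting of another LHCX gene could track it, but that would need a closely matching site, which ordinary guide design excludes. Reversion during the month would require a rare frame-restoring mutation followed by a sweep, which is implausible across several lines.

Could the other LHCX proteins mask the effect? They can contribute under light or nutrient stress, but LHCX1 supports most of the rapidly reversible quenching in replete cells under ordinary growth light. I therefore expect a large difference relative to clonal scatter, and any compensation would be part of the knockout phenotype.

I see little risk that more clones would change the answer. Six per group gives me my four plus two spares, so I'll stop there and commit them to the comparison as planned.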